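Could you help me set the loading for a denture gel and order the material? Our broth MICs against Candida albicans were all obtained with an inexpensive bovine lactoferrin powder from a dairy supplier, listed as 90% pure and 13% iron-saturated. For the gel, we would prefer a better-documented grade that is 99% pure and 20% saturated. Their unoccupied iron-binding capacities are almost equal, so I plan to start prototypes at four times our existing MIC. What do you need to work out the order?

I first need an MIC for the grade you intend to buy. Largely intact lactoferrin can be roughly 8 to 16 times weaker than fragment-rich dairy powder, probably because some fragments are far more antifungal than the whole protein. Your fourfold margin could leave you at a quarter of the MIC, and neither certificate would warn you.

1. Request a sample of the actual lot. Run it beside your powder on SDS-PAGE at about 2 and 100 μg per lane. The heavy loading matters most, since it exposes minor fragments. Look near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF.
2. Divide each product into three. Leave one portion untreated. Dialyse another against pH 3 citrate for a day and water for a day. Load the third with ferric nitrilotriacetate at two irons per protein, then dialyse it.
3. Remeasure protein so that dilution is not mistaken for lost activity. Measure iron by ICP-MS, and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).
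4. Test all six portions together, with one medium and endpoint, up to about 1,024 μg/ml. A single twofold difference is inconclusive.
5. Compare portions within each product to find the iron effect, then compare the two depleted portions to find the source effect.

If the new grade is intact and weak, do not count on removing iron to rescue it. It can remain about 16-fold weaker even at lower saturation than the untreated powder. The powder may keep its activity through dialysis and lose it on loading, but that only shows that iron matters too.

Base the order on the chosen lot's own MIC, multiplied by your margin and batch volume. The expected gap rests on few products and the fragment explanation is correlational, so let your measurements decide, and confirm activity in the finished gel.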